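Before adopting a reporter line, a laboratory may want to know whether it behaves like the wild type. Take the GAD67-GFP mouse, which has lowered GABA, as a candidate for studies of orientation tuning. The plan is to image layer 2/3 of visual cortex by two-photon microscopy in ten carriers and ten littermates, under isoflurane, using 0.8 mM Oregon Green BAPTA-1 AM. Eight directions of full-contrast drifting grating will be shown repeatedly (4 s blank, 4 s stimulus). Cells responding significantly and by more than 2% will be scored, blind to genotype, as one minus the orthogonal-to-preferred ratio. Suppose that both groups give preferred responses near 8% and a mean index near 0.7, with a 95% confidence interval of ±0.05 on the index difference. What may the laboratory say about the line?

An index of 0.7 means that the orthogonal response is about 30% of the preferred one, or roughly 2.4% against 8%. Finding no difference is informative only if the experiment could have revealed one, and here the interval excludes shifts much beyond 0.05, about 7% of the index.

Could full-contrast gratings saturate the dye and hide a difference? That would require preferred responses near the indicator's ceiling. Somatic Oregon Green signals can rise by several tens of percent, so 8% lies in the roughly linear range. The matching amplitudes also mean that the 2% cutoff should select cells similarly in both groups, while littermate controls and blind scoring protect the comparison.

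The laboratory may therefore say that, despite its lowered GABA, the line has wild-type-like orientation selectivity in responsive layer 2/3 neurons, to within about 0.05 on this index, under isoflurane with full-contrast gratings. It is a suitable reporter line for such studies.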